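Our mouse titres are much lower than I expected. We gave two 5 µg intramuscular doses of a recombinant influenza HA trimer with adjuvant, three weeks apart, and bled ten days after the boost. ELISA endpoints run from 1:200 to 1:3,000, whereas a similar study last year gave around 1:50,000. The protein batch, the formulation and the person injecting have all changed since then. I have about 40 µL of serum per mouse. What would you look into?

I'd suspect the formulation or protein batch first, but check the ELISA before anything else because it's quickest.

1. Run last year's serum alongside yours on both HA batches, if available. Starting at 1:100 needs only 2 to 3 µL per mouse. If the old serum also reads low, troubleshoot the assay.
2. Check the adjuvant's identity, ratio and storage, including accidental freezing. Compare stem antibody binding to HA before and after formulation and the usual hold time.
3. Recheck the new batch's concentration, SEC profile and gel for underdosing or degradation.
4. Watch an injection, since leakage could explain the spread, though less easily the uniformly low titres.

If nothing emerges, cross old and new protein with both formulations, using five mice per group and one injector.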